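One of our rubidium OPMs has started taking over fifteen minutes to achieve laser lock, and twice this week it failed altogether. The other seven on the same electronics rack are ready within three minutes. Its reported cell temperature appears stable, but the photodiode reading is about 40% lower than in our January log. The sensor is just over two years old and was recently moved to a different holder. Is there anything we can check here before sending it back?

Yes, though my best bet is an ageing laser or degraded optical path, which would need repair. Low light with a stable cell temperature fits that, but the recent move makes the cable and holder worth excluding first.

With the power off, reseat the connectors and look for kinks or damaged contacts. Then swap the cable and electronics channel with a good sensor's, one at a time, checking first whether heads are matched to their modules. If the fault follows the cable or module, replace that part.

Next, start the sensor from cold outside the holder, inside the shield, with its cable slack. If it recovers, the holder is probably squeezing the housing, straining the cable or trapping heat, so ease the fit or improve ventilation.

Finally, compare laser current, laser temperature and cell heater drive with January's values, if available, and restore any changed settings. A cell running hotter than reported absorbs more light, so a normal photodiode reading when cold that falls unusually far on warming points to temperature control. Low light from the outset suggests the laser or optics.

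If the fault stays with the head, send it back with both logs and your swap results. Don't open it or raise the laser current yourself, but ask whether the manufacturer can retune it remotely before you ship it.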